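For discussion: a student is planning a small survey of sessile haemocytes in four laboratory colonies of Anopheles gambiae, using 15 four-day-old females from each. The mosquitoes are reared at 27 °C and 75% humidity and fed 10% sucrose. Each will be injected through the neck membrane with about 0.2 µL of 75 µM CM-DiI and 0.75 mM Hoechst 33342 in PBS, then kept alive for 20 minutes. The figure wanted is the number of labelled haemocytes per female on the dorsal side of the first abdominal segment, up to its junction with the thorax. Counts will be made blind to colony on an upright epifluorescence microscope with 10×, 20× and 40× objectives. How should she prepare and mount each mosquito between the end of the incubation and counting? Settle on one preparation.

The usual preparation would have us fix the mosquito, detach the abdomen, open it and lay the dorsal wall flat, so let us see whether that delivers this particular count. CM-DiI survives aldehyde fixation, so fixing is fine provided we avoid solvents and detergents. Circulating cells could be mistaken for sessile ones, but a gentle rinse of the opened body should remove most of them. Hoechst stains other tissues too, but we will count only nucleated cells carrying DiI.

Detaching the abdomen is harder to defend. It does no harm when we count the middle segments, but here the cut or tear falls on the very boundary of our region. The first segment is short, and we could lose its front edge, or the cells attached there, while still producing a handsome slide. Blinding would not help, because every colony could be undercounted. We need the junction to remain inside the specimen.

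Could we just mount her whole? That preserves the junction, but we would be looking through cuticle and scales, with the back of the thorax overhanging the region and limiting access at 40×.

Does opening her actually reveal more cells, though? We have a reason to fear each preparation, and no way to rank them on paper. We could find out by counting the first segment in a few whole females, dissecting those same animals and counting again, since a clearer view ought to raise the number.

Here it lowers it, for a reason that is known only from a small amount of experimental evidence. Flight muscle torn during dissection takes up CM-DiI, and its glow conceals haemocytes in the thorax and first abdominal segment. Moving our cut forward to save the junction would take it straight through that muscle, and we cannot count on fixative or a rinse to help. The trouble is local, so it says nothing against dissecting for segments farther back.

So we leave the thorax and abdomen uncut. At 20 minutes we chill each female, secure her back upwards on a slide without squeezing the thorax, and move the wings clear. We count promptly through the dorsal cuticle at 20×, which gives us more working room, scoring labelled cells that stay in place and ignoring those drifting past. I am confident in this choice for the first segment, and the paired counts on spare females will let her confirm it before starting the sixty.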